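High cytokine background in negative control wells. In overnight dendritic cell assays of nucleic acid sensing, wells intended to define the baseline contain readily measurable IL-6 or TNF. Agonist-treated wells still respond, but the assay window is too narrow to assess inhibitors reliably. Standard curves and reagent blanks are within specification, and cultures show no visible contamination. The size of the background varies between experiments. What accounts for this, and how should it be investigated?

The likeliest explanation is that the cells are being activated by something in the culture system, usually endotoxin, or by handling. Good standards and blanks argue against a detection problem, but clear cultures exclude neither endotoxin nor mycoplasma.

Endotoxin commonly enters through serum, growth factors, BSA or oligo stocks, and the fix is tested lots in single-use aliquots. Handling comes next and fits the variability well, since vigorous pipetting, scraping and overcrowding can all activate dendritic cells. Harvest gently, standardize density and culture age, and rest the cells for two to four hours before replacing the medium. If baseline wells contain transfection reagent or control oligo, suspect those first, and titrate or replace them. For example, the usual 15-mer control for the TLR7 antagonist IRS661 can itself induce IL-6 in mouse plasmacytoid dendritic cell cultures, even when endotoxin-free. Replace a stimulatory control with an equimolar scramble of the inhibitor, and check that it matches vehicle on every readout, with and without agonist. Dying cells can also supply stimulatory nucleic acids, so aim for over 90% viability at plating. Mycoplasma is most relevant when cell lines or conditioned medium are involved, and positive stocks should be discarded.

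To separate these, split one preparation between gentle and routine handling, each in current and fresh low-endotoxin medium. In all four conditions, run triplicates of untreated cells, each control component alone, the complete negative control and an agonist. Measure viability and send a sample for mycoplasma PCR.

Background that follows the medium calls for swapping ingredients individually, starting with serum. Suppression by the TLR4 inhibitor TAK-242 at about 1 µM supports endotoxin, provided an LPS control is also blocked, and an LAL assay can locate the source. Background that follows handling or one control component identifies that step. If everything stays high, activation probably occurred before plating, so check CD86 and MHC II at harvest and remake the cells with fresh reagents. Comparing past backgrounds with lot numbers and donors may shorten the search.

If some background persists, wash before stimulation and collect at four to six hours, or read out type I interferon where appropriate. Avoid relying on baseline subtraction, because preactivated cells can respond differently to inhibitors.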